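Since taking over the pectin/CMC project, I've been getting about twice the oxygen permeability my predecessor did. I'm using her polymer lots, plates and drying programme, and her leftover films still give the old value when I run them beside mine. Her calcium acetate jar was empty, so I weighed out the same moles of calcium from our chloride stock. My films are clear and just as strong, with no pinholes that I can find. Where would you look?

I'd look at the salt swap first, because matching the calcium doesn't match what the anion does. Acetate raises the pH of an acidic pectin mix to around 4.4, leaving more carboxyl groups ionised to bind calcium, and some leaves as acetic acid during drying. Chloride lowers it towards pectin's pKa of about 3.5, where only half are ionised, which probably means fewer crosslinks. It also stays behind as hygroscopic salt, which can draw in water. Either effect can let oxygen through faster without obviously changing strength or clarity. Her old films reading correctly clears the instrument.

The salt doesn't matter in every formulation, so confirm it in yours. Get fresh calcium acetate and cast three batches together, measuring each pH: acetate, chloride, and chloride with the mix adjusted to the acetate batch's pH using dilute NaOH. Condition and test them alongside hers. If pH adjustment restores the value, calcium binding was the likely problem. If only acetate does, residual salt is the likely culprit. Either way, returning to acetate is the simplest fix. While waiting, you can make it by dissolving calcium carbonate in slightly over two equivalents of dilute acetic acid.

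Check the hydrate used in your calculation too. Anhydrous calcium chloride is 111 g/mol and the dihydrate 147, and an old jar may have absorbed enough water to leave you short of calcium. Her acetate was probably the monohydrate, at 176.

If your acetate films also read high, compare thickness, plasticiser content and conditioning with hers, and retest yours after a few weeks, since her films have had longer to age.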